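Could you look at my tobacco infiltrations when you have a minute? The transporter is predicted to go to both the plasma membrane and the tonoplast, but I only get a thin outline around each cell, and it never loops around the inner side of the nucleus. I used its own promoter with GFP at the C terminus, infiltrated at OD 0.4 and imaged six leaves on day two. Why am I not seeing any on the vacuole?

From your description, my best bet is that the fusion really is at the plasma membrane. Tonoplast signal should pass around the inner side of the nucleus and line the transvacuolar strands. Predictors distinguish these membranes poorly, so there may be no vacuolar pool to find.

Before accepting that, I'd suspect the tag. Tonoplast sorting often depends on a dileucine or tyrosine motif in a cytosolic tail, and masking it can send a transporter to the surface. Make an N-terminal fusion, or use a cytosolic loop if there is a signal peptide. Check the predicted topology too, because GFP facing the acidic vacuole fluoresces poorly, whereas mCherry tolerates it.

The next possibility is that the pool is too faint or arrives late. Native promoters can be weak in tobacco, so image again on days three and four, include p19, and compare a UBQ10 version. Your OD is fine, and six leaves is plenty. Finally, sorting may need a splice form, partner or stimulus that these leaves lack.

For the next round, coinfiltrate a red tonoplast marker such as gamma-TIP-mCherry in one patch and PIP2A-mCherry in another, with each strain at OD 0.2 to 0.3. Scan sequentially at about one Airy unit and draw intensity profiles beside nuclei and chloroplasts, where the membranes separate. Image a p19-only patch at identical settings, since wall autofluorescence also gives a thin outline.

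The most direct check is to make protoplasts from infiltrated tissue and gently lyse them to release vacuoles. A fluorescent rim on a free vacuole reveals a pool without the plasma membrane beside it. Plasmolysis is less helpful because both membranes retract together.

If both tag orientations stay at the surface, report plasma membrane localisation in tobacco, then confirm it in the native species, ideally in a complemented mutant. Bring me a z-stack through a nucleus with the brightfield channel and we can look together.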